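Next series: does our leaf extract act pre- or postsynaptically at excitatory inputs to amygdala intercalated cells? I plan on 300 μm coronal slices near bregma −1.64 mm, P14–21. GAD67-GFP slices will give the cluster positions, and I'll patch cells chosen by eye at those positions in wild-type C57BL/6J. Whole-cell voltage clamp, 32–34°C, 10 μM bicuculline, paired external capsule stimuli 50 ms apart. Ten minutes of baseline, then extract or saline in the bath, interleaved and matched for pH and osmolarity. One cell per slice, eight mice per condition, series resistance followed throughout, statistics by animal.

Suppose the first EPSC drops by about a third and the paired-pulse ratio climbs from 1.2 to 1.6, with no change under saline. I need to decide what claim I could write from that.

The obvious reading is presynaptic. Lower release probability shrinks the first EPSC and leaves more vesicles for the second, whereas simple postsynaptic block would scale both alike. Here a 100 and 120 pA pair would become about 67 and 107 pA. Interleaved saline and series resistance monitoring cover rundown and failing access.

Could choosing cells without GFP mean I am recording the wrong neurons? That would require frequent misses, but intercalated cells form tight clusters of somata roughly 10 μm across, visibly different from the large principal cells next door. Their low capacitance and high input resistance are also evident on break-in. An occasional miss would be equally likely in either group and could not produce a shift this large across eight mice.

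The presynaptic reading holds. With the extract-versus-saline difference supported by animal, I can write: "The extract depresses external capsule-evoked excitatory transmission onto intercalated cells and increases paired-pulse facilitation, consistent with a presynaptic reduction in glutamate release probability."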